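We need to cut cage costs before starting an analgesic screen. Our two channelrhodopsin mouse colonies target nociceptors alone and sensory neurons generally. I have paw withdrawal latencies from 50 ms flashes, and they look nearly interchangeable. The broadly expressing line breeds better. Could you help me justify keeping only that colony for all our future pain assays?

Test both colonies under slowly rising light before retiring either. Flashes force afferents into synchrony, so matching responses do not establish interchangeability. Use one shared 15 s linear ramp, ending at withdrawal, at least seven times per mouse and counterbalanced with flashes. Retain nonresponses as censored. Compare each animal's median latency and coefficient of variation (SD/mean) between colonies, because large trial-to-trial scatter could obscure drug effects. Evidence is limited, and your lines may still agree. If they diverge, choose according to the sensory population your screen needs.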